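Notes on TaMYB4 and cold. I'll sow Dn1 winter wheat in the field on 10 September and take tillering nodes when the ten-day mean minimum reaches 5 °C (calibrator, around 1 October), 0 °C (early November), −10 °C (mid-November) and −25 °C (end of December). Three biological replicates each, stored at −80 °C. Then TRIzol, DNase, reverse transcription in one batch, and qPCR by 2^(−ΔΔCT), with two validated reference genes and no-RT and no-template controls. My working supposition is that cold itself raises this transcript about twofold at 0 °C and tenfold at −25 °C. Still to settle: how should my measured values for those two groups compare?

If I picture the tillering node, it sits just below the soil surface, cooling gradually over weeks. Soil and snow keep it warmer than the air, so my temperatures label field stages, and it has time to accumulate transcript before deep freezing slows both synthesis and decay.

It also ages, vernalizes and experiences shorter days. Could those changes overturn my comparison? They would have to suppress December expression about fivefold relative to November to erase the supposed difference. By November the node is already hardened and barely growing, and it remains vegetative in December, so a modest contribution is plausible, but I have no reason to expect such a large opposing one.

Then it is dug up. A long thaw indoors could restart RNA turnover, but a few minutes of cold dissection followed by liquid nitrogen should preserve its state. Sampling at the same hour limits daily variation.

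I expect the −25 °C group to read clearly higher, roughly tenfold over the calibrator against twofold at 0 °C. That is about a fivefold difference, or 2.3 cycles in normalized CT. The field series alone wouldn't prove that cold caused it, but under my supposition that is what I should measure.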